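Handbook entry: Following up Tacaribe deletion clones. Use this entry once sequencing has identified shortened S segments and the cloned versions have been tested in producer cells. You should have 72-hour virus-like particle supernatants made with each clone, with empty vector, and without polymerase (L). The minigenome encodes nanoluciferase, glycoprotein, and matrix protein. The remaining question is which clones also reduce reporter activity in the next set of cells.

1. Seed untransfected targets for the deciding measurement. Boosting targets with nucleoprotein (NP) and L can make an inhibitory clone look inactive, probably by easing competition for those proteins.
2. Apply half of each supernatant to these cells and half to cells given NP and L. Masking has been examined only under narrow conditions, so this checks it in ours.
3. Read at 72 hours and divide each clone's signal by the empty-vector signal from the same target type. A value below one in untransfected cells indicates carryover, even if the supplemented value is near one.
4. Accept the plate only if the untransfected empty-vector control clearly exceeds the no-L background and dims when its supernatant is diluted. Otherwise, differences in input could go unseen.
5. If helpers are indispensable, adjust them for well area, titrate them, and retest dilution. Small wells are easily overdosed.
6. Quantify minigenome and deletion RNA in the particles, because reduced delivery can lower the signal. Claim continued competition only after a further comparison with equal minigenome input.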